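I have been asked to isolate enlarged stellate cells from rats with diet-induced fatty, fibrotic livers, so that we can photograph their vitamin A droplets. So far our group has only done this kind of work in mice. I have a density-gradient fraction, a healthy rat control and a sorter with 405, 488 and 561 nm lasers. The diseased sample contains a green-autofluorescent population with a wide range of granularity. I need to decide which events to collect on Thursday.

Each event's green signal comes from fluorescent material anywhere in the cell, and its side scatter comes from internal structure. Neither tells me whether the droplets are still discrete. My instinct is to take the most granular events, but in mice these mostly emerge opaque, with fluorescence throughout the cytoplasm. They would even pass a purity check.

So I need an upper limit on side scatter. After removing debris and doublets, I will plot linear side scatter against logarithmic green fluorescence, since a logarithmic scatter axis squeezes the bands together. I will read scatter at 561 nm to avoid any contribution from droplet fluorescence. My green threshold goes above both the healthy control and the dim population.

This approach rests on one mouse diet model and one sorter, so I must check it in rats. I will test-sort the medium and high bands and score 100–200 cells from each by phase contrast and fluorescence. Then I will cap the gate where opaque cells take over and collect the medium band, provisionally expecting about half to be intact.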